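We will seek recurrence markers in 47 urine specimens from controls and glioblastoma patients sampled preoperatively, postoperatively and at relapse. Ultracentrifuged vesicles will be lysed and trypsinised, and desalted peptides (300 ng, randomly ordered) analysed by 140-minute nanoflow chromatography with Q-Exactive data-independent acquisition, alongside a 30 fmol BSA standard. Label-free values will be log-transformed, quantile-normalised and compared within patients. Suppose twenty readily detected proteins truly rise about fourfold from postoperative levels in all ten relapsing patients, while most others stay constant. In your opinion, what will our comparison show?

The first thing I would ask is what separates a patient's two samples besides relapse. One difference is when they are measured. Forty-seven runs of 140 minutes, plus washes, will take roughly five to seven days, during which sensitivity and retention times can drift. However, your random order stops that drift from lining up with clinical stage, and normalisation removes most of any overall change in response. Peptide-specific drift will remain, perhaps a few tens of percent as a rough estimate. To erase or mimic your effect, it would need to approach fourfold and repeatedly favour the same time point. A deterioration that large should also be obvious in the BSA standard.

Urine concentration and vesicle yield will differ between visits too. Loading 300 ng and quantile-normalising corrects for this provided the overall protein composition is similar, and with most proteins constant, it should be. Twenty changes among the many hundreds or thousands of proteins you are likely to quantify will barely disturb the distribution. Quantile normalisation could compress the rise of a protein already at the very top of the abundance range, but that would affect a few estimates at most.

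I therefore expect your comparison to show all or nearly all twenty proteins rising at relapse by about two log2 units, with most others centred on zero. If the standard deviation of the paired differences is roughly one log2 unit, ten patients give a standard error near 0.3 and a t statistic around six, which should generally survive false discovery correction. A few noisier proteins may fall short, and some fold changes may be slightly understated, but the design should recover the signal and give you a sound list of candidate recurrence markers.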